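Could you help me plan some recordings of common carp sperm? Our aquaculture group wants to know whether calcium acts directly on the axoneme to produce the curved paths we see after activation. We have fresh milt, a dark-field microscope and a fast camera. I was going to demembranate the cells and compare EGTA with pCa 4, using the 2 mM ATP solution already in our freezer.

Spend your first session choosing ATP in the pCa 4 solution. Zebrafish sperm beat faster as ATP rises, yet fewer reactivate, and in high calcium they can fail completely at 150–200 µM. I cannot assume that limit applies to carp, because plenty of species do well at millimolar levels. However, a good EGTA control would not rule out the same problem.

1. Keep demembranated sperm on ice and use each batch within the hour.
2. Try 50, 100, 150 and 200 µM ATP, plus your 2 mM, in both 0.1 mM EGTA and 0.1 mM CaCl₂. Hold ADP at 50 µM to help even out frequencies.
3. Tally how many cells beat, and note speed separately. Carry forward, in both conditions, the level giving the most steady beating cells in calcium.
4. Record head-attached cells, trace at least five frames over a cycle, and regress pooled tangent angle on arc length. Compare the absolute slopes, which measure asymmetry.

Publish the reactivated fractions too, and avoid treating these beat rates as those of intact carp sperm.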